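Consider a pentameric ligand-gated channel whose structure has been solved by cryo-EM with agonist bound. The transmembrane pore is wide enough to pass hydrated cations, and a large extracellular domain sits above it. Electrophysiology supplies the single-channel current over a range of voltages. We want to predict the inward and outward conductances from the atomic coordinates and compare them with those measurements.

A quick calculation on fixed deposited coordinates can underestimate inward conductance severalfold and invent rectification.

To see why, treat the apical and lateral entrances as parallel paths in series with the pore:

1/G ≈ 1/G_pore + 1/(G_apical + G_lateral).

An open pore makes only the first term small. A compact extracellular domain enlarges the second. Inward flow then drains the vestibule faster than it refills, whereas outward flow is supplied from the cytoplasm, so G depends on direction.

Restraints preserve this bottleneck, and widening takes hundreds of nanoseconds. It follows that relaxation must precede measurement. Release the backbone gradually and simulate about four 1 µs replicates at zero voltage, with agonist weakly tethered.

Since G varies with geometry, preselect at least two hydrated, open frames after domain RMSDs and entrance radii stabilize. Since fields distort proteins, hold each backbone to its own frame at 5 kcal/mol/Å².

For box height Lz, impose E = V/Lz at 0, ±100 and ±250 mV, with three 150 ns repeats. Then I = ΔQ/Δt, and each branch's slope gives its G.

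Validation is limited, so compare both branches with experiment and a deposited-coordinate control.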